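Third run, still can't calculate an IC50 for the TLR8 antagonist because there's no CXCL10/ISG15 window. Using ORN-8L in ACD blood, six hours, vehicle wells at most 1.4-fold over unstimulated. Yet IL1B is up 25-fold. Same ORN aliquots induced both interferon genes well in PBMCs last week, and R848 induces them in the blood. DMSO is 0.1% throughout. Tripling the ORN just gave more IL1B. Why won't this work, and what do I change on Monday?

Most likely nothing is broken. In ACD blood at six hours, ORN-8L can give mainly an IL-1/NF-κB response with little or no interferon, even though it induces interferon in PBMCs and the small molecule R848 does so in blood. More ORN is unlikely to open that window. This doesn't hold in every lab, so confirm it in blood and PBMCs from one donor. The cause is unsettled: plasma may bind or degrade the ORN, or citrate may impair uptake by chelating calcium and acidifying the blood.

On Monday, switch the readout to IL1B, where you already have a 25-fold window. It could reflect endotoxin or complement activation, so test the ORN for endotoxin and include an ORN well with high-dose antagonist: if IL1B persists, it probably isn't coming from TLR8. If it falls to baseline, titrate the antagonist at about the ORN's EC80.

Alternatively, use TL8-506, a small-molecule TLR8 agonist, at roughly 10 to 1,000 ng/mL to find your dose, and read TNF or IL1B. Avoid R848 with interferon genes, because TLR7 signaling will mask inhibition. If you need CXCL10/ISG15, PBMCs work, but won't capture whole-blood drug binding.

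If it must be interferon genes in blood, draw one donor into ACD, hirudin and lithium heparin. Run unstimulated, vehicle, R848 and your original ORN dose plus threefold lower for six hours, with PBMCs as a control. I'd favor hirudin, because heparin can interfere with oligo uptake and cationic carriers. If all tubes fail, try washed blood cells in medium. Rescue there points to plasma, so complex the ORN with poly-L-arginine or DOTAP in hirudin blood, with a carrier-only control. Use column purification for RNA from heparin samples, since carryover inhibits qPCR.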